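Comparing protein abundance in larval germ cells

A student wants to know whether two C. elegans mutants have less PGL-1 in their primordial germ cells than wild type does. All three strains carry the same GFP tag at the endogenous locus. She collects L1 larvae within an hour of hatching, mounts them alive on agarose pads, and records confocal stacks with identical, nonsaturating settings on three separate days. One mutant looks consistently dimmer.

Had these larvae been permeabilized with pronase for antibody staining, dimness could reflect poor access. Strains can need anywhere from 7 to 30 minutes, and some resist even that, so each tube must be digested until fragments and single cells start increasing. Here the fluorescence comes from GFP in living animals, and no reagent has to cross the cuticle. Direct comparison is therefore appropriate. The student should outline the germ cells, sum their background-subtracted fluorescence, and compare strains using days as replicates. A reproducible decrease supports lower abundance of the tagged protein.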